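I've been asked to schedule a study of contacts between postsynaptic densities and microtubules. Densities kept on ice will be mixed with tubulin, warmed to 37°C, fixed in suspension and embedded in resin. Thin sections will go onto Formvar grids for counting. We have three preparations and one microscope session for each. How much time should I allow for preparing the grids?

I'll be counting contacts over a support, and supports can gather molecules from solution and set them beside things they never bound. When this reaction is run directly on Formvar blocked only on ice, the film can trap microtubules at 37°C and inflate the count. That version needs a second serum block at 37°C, and time to validate it.

But trapping requires free microtubules to reach the film. Mine will be fixed and locked in cured resin before they meet a grid, so the Formvar can't recruit any or move them towards a density.

I'll allow just the usual time for coating grids, collecting sections and staining, and use the grids unblocked for all three preparations.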